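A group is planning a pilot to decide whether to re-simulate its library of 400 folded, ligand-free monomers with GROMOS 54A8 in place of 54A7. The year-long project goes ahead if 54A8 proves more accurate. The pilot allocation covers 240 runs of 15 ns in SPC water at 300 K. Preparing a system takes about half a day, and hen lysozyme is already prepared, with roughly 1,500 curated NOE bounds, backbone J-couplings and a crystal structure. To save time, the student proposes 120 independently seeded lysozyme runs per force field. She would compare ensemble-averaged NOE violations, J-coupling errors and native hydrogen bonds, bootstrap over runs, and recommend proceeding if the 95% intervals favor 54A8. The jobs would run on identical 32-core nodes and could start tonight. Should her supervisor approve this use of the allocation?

The attraction is obvious, since lysozyme has excellent reference data and could start tonight. Identical nodes remove any hardware concern, and independent seeds make a bootstrap over runs reasonable. I wonder more about 15 ns, which will miss slow rearrangements. Still, side chains and many salt bridges respond on that timescale, and both arms share the limit, so it is tolerable for a pilot of local accuracy.

What changes for the protein when you swap force fields? Mainly, 54A8 revises the nonbonded parameters of charged groups. A surface lysine or aspartate feels a different balance between hydration and pairing with its neighbors. Lysozyme is strongly basic, rich in arginine and held together by four disulfides, so its fold may barely register that shift. An acidic protein, or one that relies on salt bridges to hold its loops, could respond more strongly or in the opposite direction.

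Yet every one of her runs presents the same charges on the same scaffold. With 120 seeds per arm, the intervals could become narrow enough to favor one force field over a trivial difference, and they would describe only lysozyme. The 1,500 NOE bounds don't rescue this, because they all belong to that molecule too. Your decision concerns 400 proteins, and the design provides no estimate of how the difference varies among them. Lysozyme might be representative, but you couldn't tell from these results.

Would spreading the runs cost too much? Twelve proteins with ten seeds per force field use the same 240 runs. Each protein's estimate gets noisier, but that noise partly averages out across the panel. Preparing eleven more systems takes about five and a half days, plus any time spent curating their experimental data, which is little against a year's commitment.

I am confident the supervisor should decline the plan as written. Use the allocation for lysozyme and eleven other library proteins with good NMR data, spanning charge, size and fold. Calculate the difference between force fields within each protein, bootstrap over proteins, and proceed if the improvement holds at that level.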